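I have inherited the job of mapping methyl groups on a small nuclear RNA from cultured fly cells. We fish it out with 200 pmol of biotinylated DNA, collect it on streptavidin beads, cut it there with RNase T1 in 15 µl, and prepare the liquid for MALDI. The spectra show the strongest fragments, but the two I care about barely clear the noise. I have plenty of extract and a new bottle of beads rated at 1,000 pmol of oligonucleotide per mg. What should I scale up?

I should scale up the RNA. Once the probe is all bound, further beads catch little more, and in a digest this tiny they could cost me over half my signal, perhaps by hindering the enzyme. I need about 1.25 × probe ÷ capacity, so 1.25 × 200 ÷ 1,000 = 0.25 mg. Support for this rule is narrow and may not carry over to T1, so I'll split one extract across 0.125, 0.25 and 0.5 mg in triplicate, then stay with the lowest mass that gives nearly full signal against a spiked standard.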